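Anyone extracting DNA from roots would assume that terrible purity ratios mean a failed preparation. With an inhibitor-removing kit, however, such extracts can amplify fungal targets well, since what absorbs ultraviolet light needn't hinder polymerase. A blanket acceptance limit loses valid material whenever validity doesn't depend on meeting it. Keep that in mind for requests like this one.

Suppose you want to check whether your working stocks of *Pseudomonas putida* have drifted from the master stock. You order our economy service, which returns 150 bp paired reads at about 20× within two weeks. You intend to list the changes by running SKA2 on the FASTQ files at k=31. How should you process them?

Your list will contain only what clears an acceptance limit, so marginal but valid evidence is at risk. SKA2 judges k-mers by abundance, much as extracts are judged by ratio, and by default rejects those seen under five times. At economy depth this can discard most true SNPs, and a drifted stock could pass as unchanged.

You can't trial each rejected k-mer as you would an extract, but you can examine their distribution. Run `ska cov` on your samples, including the shallowest, and inspect the fit and the low point between the error and genome peaks. Supply that value to `ska build` with `--min-count`. We expect about 3, at which roughly one SNP in ten will still be missed. Record the depth and threshold with each stock's result.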